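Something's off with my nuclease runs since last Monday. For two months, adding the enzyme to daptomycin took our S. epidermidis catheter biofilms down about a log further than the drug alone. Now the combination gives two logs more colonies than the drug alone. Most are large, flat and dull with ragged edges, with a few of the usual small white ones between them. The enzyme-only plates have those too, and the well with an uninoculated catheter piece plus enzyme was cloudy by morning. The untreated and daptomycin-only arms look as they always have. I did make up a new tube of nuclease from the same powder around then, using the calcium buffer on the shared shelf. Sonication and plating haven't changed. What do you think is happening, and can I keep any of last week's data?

Your new nuclease stock is almost certainly contaminated, most likely from the shared calcium buffer. The unfamiliar colonies follow the enzyme, and the well with enzyme but no inoculum grew. Large, flat, dull colonies with ragged edges suggest Bacillus, whose spores would survive daptomycin and then grow on your plates. The small white ones are probably your surviving S. epidermidis.

To confirm the source, spread 100 µL each of the nuclease stock, the shelf buffer and powder freshly dissolved in known sterile buffer, with that sterile buffer alone as a control. Put some of each into broth too, to catch low numbers, and incubate for 24 to 48 hours. Growth from the shelf buffer and stock implicates the buffer, while growth from the stock alone points to the tube or its handling. A Gram stain today should quickly distinguish large rods from your cocci.

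Take the tube out of use and warn whoever shares the buffer. Make fresh buffer and enzyme, pass the solution through a 0.22 µm low protein binding filter, and freeze single-use aliquots. Filtering should also deal with organisms from the powder, though I would replace it if it proves contaminated. Check one aliquot for sterility and DNA digestion, and replace any medium or drug stock that may have shared tips with the old tube.

From last week, keep the untreated and daptomycin-only counts as baseline data, provided their plates show only the usual colonies. Exclude every arm that received the new stock, and record why. Counting only the small white colonies won't rescue those arms, because the contaminant could have altered the biofilm, degraded the enzyme or hidden colonies. Your earlier two months of results with the old stock stand.

Repeat the affected runs with all four arms together, so that each comparison has its own controls, and keep including that uninoculated enzyme well.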